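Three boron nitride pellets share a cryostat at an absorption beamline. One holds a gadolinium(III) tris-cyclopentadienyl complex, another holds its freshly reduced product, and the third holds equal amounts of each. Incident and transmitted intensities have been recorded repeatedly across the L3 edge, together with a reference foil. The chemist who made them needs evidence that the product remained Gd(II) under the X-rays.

Transmission gives absorption through μt = ln(I₀/I), and normalizing the edge step removes the thickness t. The dominant peak comes from 2p→5d excitation. Reduction converts 4f⁷ to 4f⁷5d¹, and the diffuse electron perturbs the core so little that this peak falls by 1 eV at most. Its position alone cannot establish survival.

Now write the edge as a main profile W plus the faint shoulder belonging to the precursor, whose fraction is f. Taking a Gaussian for illustration gives

μ(E) ≈ W(E) + fA exp[−(E − Eₛ)²/(2σ²)].

At the shoulder energy, it follows that

μ″(Eₛ) ≈ W″(Eₛ) − fA/σ².

Thus a shoulder of small height A and narrow width σ becomes a distinct dip, which fades as f falls.

Accordingly, calculate μ″ for every pellet with identical spacing and the least smoothing that reproduces the precursor's dip between scans. Look 2–3 eV below its absorption maximum. A clear dip in the precursor, a shallower one in the mixture and none in an equally clean product spectrum support predominantly Gd(II). Small fractions can hide in noise, so this does not establish a percentage purity.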